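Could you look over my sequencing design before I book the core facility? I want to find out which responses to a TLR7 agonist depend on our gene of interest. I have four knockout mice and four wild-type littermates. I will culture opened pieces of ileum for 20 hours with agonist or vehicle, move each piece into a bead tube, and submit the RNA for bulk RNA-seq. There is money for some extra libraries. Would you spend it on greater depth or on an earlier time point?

I would spend it first on the material left in the wells. By 20 hours, villi will have come away from your explants, taking epithelial and immune cells with them. They can account for all the detectable induction. Your bead tubes could therefore yield excellent libraries in which neither genotype seems to respond, and greater depth cannot recover discarded cells.

1. At dissection, record which pieces carry a Peyer's patch. Match that status between agonist and vehicle within each mouse, and across genotypes. Villi from patch-bearing pieces can respond more, so an imbalance could resemble a knockout effect.
2. Harvest on ice. Rinse each piece gently in cold PBS before it goes into its bead tube.
3. With a wide-bore tip, gather that rinse, all the medium, and a wash of the well into one tube.
4. Centrifuge at roughly 500 × g for five minutes at 4 °C. Freeze the supernatant for protein assays and lyse the pellet straight away.
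5. Pilot this before booking, because those settings are only a starting point. Look for villi in the pellet, lengthen the spin if needed, and compare RNA yield and integrity across groups.
6. Make separate pellet and wall libraries. If villi contribute a share w of a gene's baseline transcripts and respond F-fold, a mixture shows about 1 + w(F − 1). A hypothetical ninefold rise with w = 0.05 would shrink to 1.4-fold.
7. Test the genotype-by-treatment interaction within each fraction and segment type, accounting for pairing by mouse.

Please keep the wall samples, including their patches. The evidence for a response confined to villi is narrow, and your agonist may act elsewhere. TLR7 staining will not settle that, but pilot qPCR on every fraction can guide you. If all are flat, verify the agonist and then add your earlier time point.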